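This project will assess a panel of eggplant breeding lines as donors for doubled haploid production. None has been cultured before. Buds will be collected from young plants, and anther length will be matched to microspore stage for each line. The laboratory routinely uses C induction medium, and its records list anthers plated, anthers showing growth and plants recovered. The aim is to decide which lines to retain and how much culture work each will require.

No line will be classed as unresponsive from one medium, because anthers that only callus on C may form embryos on another.

Each line will contribute three replicates of 15 anthers, rich in vacuolate microspores, to each of two media. One is C, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. The other contains 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Both sets will spend eight days in darkness at 35 °C before moving to 25 °C with 16 hours of diffuse light, followed by R medium subcultures every 15 days after induction.

Inspection will begin in week one and continue for two months. Embryos and callus will be recorded separately, since a combined growth score would reward unproductive cultures. The primary outcome will be normal embryos per plated anther, and workload will be the embryo target divided by that figure. Lines doing well on C will stay there. The alternative has support from only one family, and several ingredients differ, so any advantage will be attributed to the whole formulation.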